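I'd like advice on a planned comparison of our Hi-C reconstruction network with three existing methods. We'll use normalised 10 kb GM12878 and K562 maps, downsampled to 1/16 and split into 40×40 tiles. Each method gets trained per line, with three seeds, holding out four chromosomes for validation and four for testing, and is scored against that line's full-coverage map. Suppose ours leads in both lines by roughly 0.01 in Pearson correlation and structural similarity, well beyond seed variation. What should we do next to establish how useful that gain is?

These networks learn to infer dense local contact patterns from sparse counts. Much of a Hi-C map's variance comes from contact frequency falling with distance, so Pearson correlation and structural similarity mostly reward broad structure. A gain of 0.01 could reflect either better loops and boundaries or slightly better smoothing.

Could training within each line make the lead a product of memorisation? The test chromosomes are unseen, and all four methods have the same access to line-specific patterns, so the ranking is fair. It also repeats in two lines. Transfer to other cells is a separate claim that this comparison doesn't depend on.

Your next step is to test whether the gain recovers more biology. On the test chromosomes, call loops and domain boundaries with identical settings in each reconstruction, the downsampled input and the full-coverage map. Compare precision and recall against the full-coverage calls, check loop anchors for convergent CTCF sites, and report correlation by genomic distance. If you recover more true features at a matched false discovery rate, the gain is useful.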